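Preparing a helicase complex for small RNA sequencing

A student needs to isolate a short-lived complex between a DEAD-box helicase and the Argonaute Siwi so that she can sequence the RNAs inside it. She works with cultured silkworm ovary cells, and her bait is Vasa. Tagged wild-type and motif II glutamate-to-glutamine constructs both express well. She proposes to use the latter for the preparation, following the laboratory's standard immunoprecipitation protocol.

Her proposal is sound. This substitution is risky when borrowed for a helicase in which it has never been validated, because it may weaken partner binding despite clamping RNA. Such projects should begin with wild type and a comparison of lysis buffers. Here, however, the bait is Vasa, whose mutant is an established trap for this very complex. She should express it, precipitate it in the standard buffer, and include the usual wild-type and tag-only controls. Once a blot confirms that Siwi is present, she can extract the RNA for sequencing.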